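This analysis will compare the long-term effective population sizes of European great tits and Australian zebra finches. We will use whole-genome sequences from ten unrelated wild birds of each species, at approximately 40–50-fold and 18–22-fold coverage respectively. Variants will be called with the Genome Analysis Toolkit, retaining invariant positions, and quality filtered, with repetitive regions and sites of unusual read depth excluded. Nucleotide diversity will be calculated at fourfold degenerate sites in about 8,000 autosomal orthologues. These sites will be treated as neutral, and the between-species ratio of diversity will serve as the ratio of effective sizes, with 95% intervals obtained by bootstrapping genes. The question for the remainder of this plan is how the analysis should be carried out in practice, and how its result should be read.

The species with greater fourfold diversity will be read as having the larger long-term effective size, in proportion to the ratio. Diversity will be calculated per callable site, and both coverage levels are ample for calling heterozygotes.

Because neutral diversity is approximately 4Nₑμ, unequal mutation rates per generation could mimic unequal sizes. To explain a twofold or threefold diversity ratio, however, the rates would have to differ by that whole factor. Both species are small, short-lived passerines that breed within about a year of hatching, and the same genes and site class are being compared. Their rates are therefore likely to be similar, with a difference of some tens of percent being a rough allowance. The bootstrap interval does not include that uncertainty, so a ratio close to one will be reported as indicating similar sizes.

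For a substantial difference, the straightforward reading holds. The diversity ratio will be reported with its 95% interval as the approximate ratio of long-term effective sizes, with similar mutation rates stated as the assumption.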